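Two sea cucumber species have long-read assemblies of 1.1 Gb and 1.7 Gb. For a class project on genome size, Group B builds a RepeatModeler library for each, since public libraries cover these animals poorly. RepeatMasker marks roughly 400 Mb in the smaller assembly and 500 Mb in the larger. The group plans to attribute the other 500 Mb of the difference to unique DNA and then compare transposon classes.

**What has the group assumed?**

It has equated unmasked DNA with unique DNA. These programs mainly find dispersed elements and short tandem motifs, so they can overlook most long satellite arrays. Such arrays might explain much of the gap or very little. No dependable correction factor exists.

**Which analysis would test that assumption?**

For each species, replace interspersed repeats with Ns in a spare copy and search it with Tandem Repeats Finder (`2 7 7 80 10 50 500 -d -h -l 10`). Check on one chromosome whether a period limit of 2000 recovers appreciably more. Merge the hits with the RepeatMasker intervals, all in zero-based BED. Divide the merged length by assembly length for the total, and use those same intervals for softmasking. Compare the added tandem megabases between species, and examine the remainder for periodicity with self dot plots.

**Can one pipeline establish how much each transposon class expanded?**

It can do so only provisionally. Pipelines may find similar amounts of interspersed DNA yet label it differently. Annotate both species with HiTE as well, and present ranges.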